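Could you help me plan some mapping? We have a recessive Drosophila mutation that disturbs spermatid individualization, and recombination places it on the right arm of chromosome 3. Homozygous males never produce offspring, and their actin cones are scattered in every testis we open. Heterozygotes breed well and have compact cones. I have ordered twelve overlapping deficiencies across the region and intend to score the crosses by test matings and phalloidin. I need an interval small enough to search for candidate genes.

Test matings and phalloidin are the usual tools, and their weakness is that they miss partial failure. A male can breed and show orderly cones while many cysts remain unindividualized, which is why calling a line normal takes electron microscopy.

Your mutation, though, causes complete sterility with visibly scattered cones. You are asking which deficiencies reproduce that phenotype, and both assays already detect it clearly. Go ahead as you intended.

1. Cross balanced females carrying your mutation to males from each deficiency stock. Use the balancer markers to identify sons carrying the mutation over the deficiency.
2. Collect homozygous mutants and mutation heterozygotes as references. Include males carrying each deficiency over a wild-type chromosome, in case a deletion impairs fertility by itself.
3. Place about ten young males of each genotype in separate vials, each with two or three wild-type virgins. Check for larvae after a week at 25°C, and repeat any vial whose adults died early.
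4. Stain testes from two- to four-day-old brothers with phalloidin. Confirm that sterile combinations show the same cone scattering as your homozygotes.
5. Score sterility with scattered cones as failure to complement. Score restored fertility with compact cones as complementation, and repeat any ambiguous cross.
6. Take the region shared by the noncomplementing deficiencies and subtract the segments removed by complementing ones. Retest the stocks that define the boundaries. If all twelve complement, check for gaps in coverage and revisit the recombination map.
7. Sequence candidates within the interval, then confirm the best one with an independent allele or a genomic transgene that restores fertility.

Label the results as complementation of male sterility and cone scattering. Your crosses and a fluorescence microscope will supply all the evidence that this map needs.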